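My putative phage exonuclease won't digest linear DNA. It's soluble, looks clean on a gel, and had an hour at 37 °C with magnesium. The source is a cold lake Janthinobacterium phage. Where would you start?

I'd start with temperature. Enzymes from cold-adapted organisms can unfold within minutes at 37 °C, even when they purify well. Take a fresh aliquot and test it at 4, 15, 25 and 37 °C, sampling at 1 hour, 4 hours and overnight. A reasonable 20 µL reaction contains 100 ng DNA and 0.1 to 1 µM enzyme in 50 mM Tris pH 8, 5 mM MgCl2 and 1 mM DTT.

If cooling isn't enough, I'd check these in order:

1. The DNA ends may be wrong. Lambda-type exonucleases strongly prefer a 5′ phosphate, which ordinary PCR products lack. Use restriction-cut plasmid, comparing blunt ends with 5′ and 3′ overhangs, and include a single-stranded substrate. You can run these in the first experiment at 15 °C.
2. The buffer may be unsuitable. Try pH 7.5 to 9.5 and 1 mM MnCl2 in place of magnesium. Keep salt below about 50 mM, and watch for EDTA or phosphate carried over from the stocks.
3. The assay may be missing limited digestion. Losing 20 bases from a plasmid is invisible on agarose, so try a fluorescently labeled oligo, alone and annealed, on a 15 to 20% urea polyacrylamide gel.
4. The protein may be soluble but inactive. Check for aggregation by size exclusion, cleave or move the tag, and try expression at 15 °C followed by a cold purification.

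Include a no-enzyme control and commercial lambda exonuclease as a positive control. Stop reactions with EDTA, SDS and proteinase K, since bound protein can hold DNA in the well. When you see digestion, confirm it with a catalytic-site mutant purified the same way, because trace E. coli nucleases show up in long incubations.

If everything stays negative, use HHpred or Foldseek to check the fold and catalytic residues. It may prefer RNA or branched DNA, or need a partner encoded next door. Even a strong database match can inherit a wrong family name, so if the structure and neighboring genes agree on another function, test that instead.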